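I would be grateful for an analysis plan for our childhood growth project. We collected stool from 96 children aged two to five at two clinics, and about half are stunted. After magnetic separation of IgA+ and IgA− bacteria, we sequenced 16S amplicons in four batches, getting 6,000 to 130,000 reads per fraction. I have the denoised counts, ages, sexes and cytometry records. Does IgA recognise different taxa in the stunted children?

Your most important step comes before any normalization. Save one number per child:

rel_depth = log2(total IgA+ reads / total IgA− reads)

Rarefying makes the totals match, but their original mismatch can still influence targeting scores, either imitating a stunting effect or hiding one. Little is known about its usual strength or direction, so you will need to measure it.

First, graph rel_depth by growth status and batch. You need stunted and non-stunted children across a shared range. Without that, sequence again to comparable depths or state that growth and depth are confounded. See also whether it tracks cell yields and IgA+ percentages in your cytometry records, as some imbalance may be biological.

Second, rarefy to 6,000 reads and score each taxon as −(log pos − log neg) / (log pos + log neg), where pos and neg are its proportions in the two fractions plus a pseudocount. Discard taxa undetected in at least three quarters of the children in any batch.

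Third, take Euclidean distances between the children's score profiles and use PERMANOVA to assess rel_depth and batch. With both accounted for, assess stunting, shuffling only within batches.

Fourth, run this regression for every taxon and apply a Benjamini–Hochberg correction:

score ~ stunting + rel_depth + batch + age + sex + clinic

Fifth, challenge the findings. Use bootstrap intervals, since the scores are not normally distributed, and look for the same sign in all four batches. Graph each finding against rel_depth separately for each growth group. Be sceptical if it needs the zeros, fades among children with comparable rel_depth, or appears only without adjustment. Because abundance affects the score, try log2(pos/neg) with half a read as the pseudocount too. Treat batch-dependent, apparently IgA-negative water or soil organisms as possible contamination.

Finally, publish the depth-adjusted and unadjusted estimates side by side.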